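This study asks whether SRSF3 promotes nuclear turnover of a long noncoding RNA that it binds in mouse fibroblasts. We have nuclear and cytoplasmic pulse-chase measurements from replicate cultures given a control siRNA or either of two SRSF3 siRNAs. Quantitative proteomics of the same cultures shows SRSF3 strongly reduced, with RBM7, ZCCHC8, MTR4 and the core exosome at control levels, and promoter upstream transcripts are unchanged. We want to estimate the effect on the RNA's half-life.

We will compare knockdown and control decay rates in the standard way. That comparison can mislead when SRSF3 depletion also removes the exosome adaptor NEXT, as happens in HeLa cells. In these cultures, its subunits and substrates are unchanged, so no partner restoration is planned. We will sum the fractions by cell equivalents, fit each replicate to exponential decay, and report half-lives, ln(2)/k, with confidence intervals. Slower loss with both siRNAs, without redistribution between compartments, will be read as evidence that SRSF3 promotes this RNA's turnover.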